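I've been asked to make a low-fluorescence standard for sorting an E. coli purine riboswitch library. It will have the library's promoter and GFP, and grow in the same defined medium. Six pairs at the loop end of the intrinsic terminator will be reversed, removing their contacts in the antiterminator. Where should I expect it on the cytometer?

I'd be rewriting one stretch with two duties and trusting one duty to continue. That often fails, since both rest on the same material. I remember the yeast replication-origin complex, where a mutation meant only to stop ATP hydrolysis also weakens DNA binding in stringent buffer.

What I'm trusting is termination. If it suffers, my standard will be bright, and a gate drawn around it will count leaky variants as off.

So I should be prepared for bright cells. Four loop-end flips can damage a terminator with its pairing, GC content and U-tract unchanged. The cause is unknown, so folding predictions won't reassure me. I'll order stepwise flips from both ends of the overlap, each also without the aptamer and upstream antiterminator strand. My standard will be the smallest mutant with wild-type readthrough in that stripped version and low fluorescence in the full switch, regardless of ligand.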